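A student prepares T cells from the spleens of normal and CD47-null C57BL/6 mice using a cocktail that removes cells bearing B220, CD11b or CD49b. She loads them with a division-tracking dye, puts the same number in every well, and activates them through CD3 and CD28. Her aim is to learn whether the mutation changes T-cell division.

**Question 1. Why might her wells start with unequal numbers of T cells?**

Immature NK-lineage cells can lack all three depletion targets and so survive the isolation. They are more abundant in CD47-null spleens, leaving fewer T cells in each mutant well.

**Question 2. What should she measure before adding the dye?**

She should stain every Fc-blocked preparation for viability, CD3, CD4, CD8 and NK1.1, then compare CD3+ and CD3−CD4−CD8−NK1.1+ percentages of live singlets between genotypes. Dividing her desired T-cell number by the CD3+ fraction gives the number to plate.

**Question 3. Why must she repeat the stain after culture?**

Adjusted seeding leaves the NK cells present, and they divide too, particularly the mutant ones. The overall divided fraction is (1 − f) × T + f × C, where f is the contaminant share at harvest and T and C are the divided fractions of T cells and contaminants. She obtains T by gating NK1.1-negative CD4+ and CD8+ cells. The distortion's size is uncertain, and gating cannot undo effects on neighboring cells, so she should verify differences after further purification.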